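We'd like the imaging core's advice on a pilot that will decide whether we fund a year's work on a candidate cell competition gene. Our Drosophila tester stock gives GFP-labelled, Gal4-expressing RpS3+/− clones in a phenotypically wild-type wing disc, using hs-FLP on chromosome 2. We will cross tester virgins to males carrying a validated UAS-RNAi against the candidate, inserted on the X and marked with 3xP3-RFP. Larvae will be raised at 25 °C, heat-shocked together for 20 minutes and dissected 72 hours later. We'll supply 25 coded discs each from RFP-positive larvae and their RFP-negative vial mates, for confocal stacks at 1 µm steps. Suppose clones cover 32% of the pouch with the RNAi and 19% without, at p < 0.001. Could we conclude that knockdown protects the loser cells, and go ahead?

A rise from 19% to 32% at that p value is unlikely to be sampling noise, but GFP coverage reflects how many clones were induced, how fast they grew and how many cells survived. I need to know whether anything besides knockdown separates the two groups.

Shared vials and a common heat shock take care of food, crowding and temperature, and coding protects the scoring. The 3xP3 marker is expressed mainly in the eyes and nervous system, so it should not add signal in the pouch. Steps of 1 µm are ample for measuring area. With hs-FLP on chromosome 2, its inheritance is independent of the RNAi.

The RNAi itself, though, comes in on the father's X. Every daughter receives that chromosome and every son receives his Y instead. Barring rare nondisjunction, the RFP-positive larvae are all female and their RFP-negative vial mates are all male. Sorting by RFP is sorting by sex, and neither blinding nor more discs can separate the two.

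Could sex plausibly move this readout? Expressing coverage as a fraction of the pouch corrects for the larger female disc, but not for differences in growth rate, developmental stage or the strength of competition, all of which can change the share held by loser clones after 72 hours. Any X-linked variants in the tester are also hemizygous in the sons and heterozygous in the daughters. I can't say that these effects would produce 13 percentage points, or even which way they would act, but an inert RNAi could give this result and the pilot would not reveal it.

So I would not conclude protection or fund the year on this comparison. I'm certain of the confounding, while the gene may still be a real hit. I would rerun the pilot with a parallel cross to males carrying a neutral RNAi at the same X site in a matched background, with matched density and a shared heat shock, and compare coded discs from females only across several vials. If knockdown females still show clearly greater coverage than control females, I would go ahead.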